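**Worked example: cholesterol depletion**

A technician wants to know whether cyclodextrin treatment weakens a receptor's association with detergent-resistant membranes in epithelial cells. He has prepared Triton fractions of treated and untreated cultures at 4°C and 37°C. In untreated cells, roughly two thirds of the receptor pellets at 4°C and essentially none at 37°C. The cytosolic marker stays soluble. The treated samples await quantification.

Cold extraction can conceal weakening when it leaves a protein fully insoluble in both groups. One then moves to an intermediate temperature at which control protein begins to dissolve. Here, about a third of the control receptor dissolves at 4°C, so the assay is already in its responsive range and further weakening should show.

The technician should proceed with the samples he has. He calculates background-subtracted pellet/soluble ratios at 4°C and compares the groups by Welch's t-test, using at least three biological replicates.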